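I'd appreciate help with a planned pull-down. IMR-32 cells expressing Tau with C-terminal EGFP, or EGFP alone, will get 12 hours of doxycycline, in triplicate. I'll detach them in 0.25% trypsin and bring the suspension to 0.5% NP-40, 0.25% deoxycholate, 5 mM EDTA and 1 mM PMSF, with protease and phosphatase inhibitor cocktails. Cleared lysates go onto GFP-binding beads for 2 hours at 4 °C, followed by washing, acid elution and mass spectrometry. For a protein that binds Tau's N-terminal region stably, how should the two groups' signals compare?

I would normally expect a stable partner to be strongly enriched with Tau-EGFP, but that requires the whole chain between Tau's N-terminus and the C-terminal tag to stay intact. Could it be cut? Some turnover during 12 hours of expression is likely, though it should leave plenty of full-length bait, and the inhibitors should largely control the cells' own proteases in the cold.

The harvest worries me much more. As written, the trypsin suspension is brought straight to lysis conditions, with no quench or wash. A 0.25% solution is 2.5 mg/ml, nominally about 100 µM trypsin, and probably still tens of micromolar for a crude preparation. The detergents will give it access to the cytoplasm.

Would the inhibitors cope? EDTA doesn't block this serine protease, and PMSF inactivates it fairly slowly, over minutes or longer, while itself hydrolysing. Cocktail aprotinin is typically around 1 µM, far too little. Leupeptin and AEBSF would help, but even 1% residual activity is a substantial dose of trypsin over two hours. Tau is disordered and rich in lysine and arginine, and a single cut anywhere between the binding site and the tag releases the partner. Folded EGFP is quite resistant, so the beads could still turn green and appear to have worked while carrying mostly tag and short Tau stubs.

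I therefore expect the N-terminal binder to be near background in both groups, with a ratio near one or no detection at all, which would be a false negative. I would quench the trypsin with serum-containing medium or soybean trypsin inhibitor, pellet the cells and wash them two or three times in cold PBS before lysis, or simply scrape them. I would then confirm full-length fusion on the beads with GFP and N-terminal Tau antibodies. With intact bait, the partner should be clearly enriched over EGFP alone.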